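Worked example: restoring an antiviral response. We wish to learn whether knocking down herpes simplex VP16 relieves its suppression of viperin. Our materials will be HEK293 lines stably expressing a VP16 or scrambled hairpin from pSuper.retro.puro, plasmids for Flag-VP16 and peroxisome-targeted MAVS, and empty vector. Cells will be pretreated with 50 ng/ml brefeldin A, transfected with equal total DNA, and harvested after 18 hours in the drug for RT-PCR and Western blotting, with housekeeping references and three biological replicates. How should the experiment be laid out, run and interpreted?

Peroxisomal MAVS can induce viperin without secreted interferon, and brefeldin A is included to limit any contribution from that secondary route. VP16 suppresses the induction. The hairpin is processed into a small RNA that destroys VP16 mRNA, so it should protect the response when VP16 is supplied.

We give each line four transfections: empty vector, VP16 alone, MAVS alone, and MAVS plus VP16. We keep each plasmid's dose constant, make up the total with empty vector, and treat every well with the drug identically. At 18 hours we measure viperin mRNA, quantitatively or within the linear range of the PCR, and blot for viperin, Flag, MAVS and the loading reference. All eight conditions are run in each of the three replicates.

Could the hairpin itself alter viperin? Any general response to hairpin expression should be shared by the scrambled line, and a sequence-specific effect would also appear in the wells without VP16. Because we express MAVS plus VP16 as a fraction of MAVS alone within each line, such a shift would not pass for rescue.

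We expect low viperin with empty vector or VP16 alone, and clear induction by MAVS in both lines. Adding VP16 should cut that induction in the scrambled line. In the VP16 hairpin line, the Flag band should be much weaker and viperin should return towards its MAVS-only level. With MAVS expression comparable, that pattern means that knocking down VP16 relieves the suppression.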